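A soil bacterium can pour out iron-binding compounds on glucose and make almost none on succinate. I read that strains are nevertheless often ranked in succinate alone. Since the best carbon source differs among them, an excellent producer can finish at the bottom.

My other reading concerned an antibody that blocks the human cell-death protein BAK after incubation on ice. It seems useless against mouse BAK unless that incubation is warm. Binding to the mouse protein is slower, possibly because a loop must move aside.

The mechanisms differ, but each time, identical treatment leaves one contestant much further from its best.

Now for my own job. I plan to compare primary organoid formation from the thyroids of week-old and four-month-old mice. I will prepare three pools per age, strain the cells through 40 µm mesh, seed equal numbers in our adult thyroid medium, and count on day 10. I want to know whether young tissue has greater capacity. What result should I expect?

I too have unlike candidates and a condition chosen for just one. The adult medium is my succinate or my ice, and the pup cells may be the underrated contestant. I suspect that any neonatal advantage will look too small, and I could wrongly decide that age doesn't matter.

The readings can't tell me what to change. For that I have a hint from mouse pituitary, where factor-rich adult medium suppresses neonatal organoid formation. Keeping only RSPO1, EGF, p38 inhibitor and cholera toxin in the base greatly raises neonatal yield, with no detectable change in adults.

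Thyroid may need different factors, so I can't simply borrow that recipe. I will omit each of our supplements in turn and express counts relative to complete medium, watching for gains as well as losses. Then I will combine the factors whose removal hurts, split every pool between that mixture and complete medium, and check that adult yield holds before comparing ages within each.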